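Dear colleague,

Fly geneticists need to pick out mutant cells, so they arrange for cells that lose a repressor gene to glow. This works well in the developing wing. In the larval central brain, however, stem cells can silence the intact repressor, probably epigenetically, and nonmutant lineages glow too, diluting the mutant effect.

Likewise, a genetic switch regarded as brain-specific can also operate in the fly's nerve cord. Activating the marked neurons raises sleep and later lowers it, but the apparent rebound probably comes from the cord. Both labels cover more than their names promise.

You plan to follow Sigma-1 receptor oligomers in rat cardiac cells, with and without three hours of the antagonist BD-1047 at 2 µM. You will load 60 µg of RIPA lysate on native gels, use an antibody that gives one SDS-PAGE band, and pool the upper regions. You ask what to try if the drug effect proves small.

I would first question the identifier, since you are taking it into new territory, where unrelated material may be counted too. SDS-PAGE is your wing, and the native gel your brain. Background would dilute your effect as false lineages do, and be credited to the receptor as cord activity is to the brain.

In one cell line, heavily loaded native blots show a top band of unknown origin that persists in knockouts and fades with less lysate, despite clean SDS-PAGE. For your cells this is only a suspicion, so compare wild-type and knockout lysates at 25 and 60 µg. Fading alone won't settle it. Meanwhile, set the top aside as probably non-specific. Quantify only the middle oligomers and lower protomers, once both vanish in the knockout and BD-1047 shifts signal from lower to middle.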